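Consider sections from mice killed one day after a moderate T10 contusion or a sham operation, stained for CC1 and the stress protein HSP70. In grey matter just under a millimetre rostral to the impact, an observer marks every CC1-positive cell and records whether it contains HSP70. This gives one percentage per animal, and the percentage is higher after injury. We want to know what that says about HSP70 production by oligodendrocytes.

Begin with how a cell enters the denominator: it binds CC1. In sham grey matter and injured white matter, that is a workable sign of a mature oligodendrocyte. In grey matter near a day-old contusion, neurons can bind it too.

Suppose the marked cells comprise a neurons and b oligodendrocytes, with HSP70-positive rates N and O. The observer finds aN + bO positive cells among a + b. Writing f = a/(a + b), the measured rate is

R = f × N + (1 − f) × O.

Subtracting O gives the error, R − O = f × (N − O). In shams, f is near zero, so R approximates O and the marker looks sound. After injury, any neurons that join the pool and express HSP70 more often than oligodendrocytes will raise R, even if O never moves. Repeating the stain reproduces this error, and control IgG does not measure f.

One value of R cannot determine three unknowns, which dictates the procedure.

1. Since f can depend on location, separate grey from white matter and match distances from the epicenter.
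2. To estimate f, stain CC1, HSP70 and NeuN together, and compare the proportion of CC1-positive cells containing NeuN in injured and sham animals.
3. Since injury can weaken NeuN and bias that estimate downward, inspect negative cells for large bodies and large, pale nuclei.
4. To obtain O directly, the decisive step, require nuclear SOX10 alongside CC1. Compute O and N separately for each mouse.
5. Test whether O itself rises. White matter provides a cleaner test of oligodendrocyte expression, but only for the cells located there.

No standard f is available to substitute. The neuronal labelling rests on slender, qualitative evidence, and its duration and reach are unknown. With R alone, conclude only that HSP70 appears in unidentified grey matter cells that may be neurons.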